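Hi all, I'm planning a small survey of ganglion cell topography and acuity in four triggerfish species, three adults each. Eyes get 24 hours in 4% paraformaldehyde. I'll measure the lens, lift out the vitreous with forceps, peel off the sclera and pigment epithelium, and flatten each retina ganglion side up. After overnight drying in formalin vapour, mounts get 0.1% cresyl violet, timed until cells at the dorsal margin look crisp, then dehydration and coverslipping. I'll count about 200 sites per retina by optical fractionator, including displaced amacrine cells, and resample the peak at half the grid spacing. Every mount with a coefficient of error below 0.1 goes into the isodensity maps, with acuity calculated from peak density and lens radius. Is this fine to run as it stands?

Including displaced amacrine cells will inflate your densities, but they are usually a smaller fraction at the peak, and acuity goes with the square root of density, so that is acceptable for an upper estimate. Shrinkage doesn't worry me much either, because a retina dried onto its slide mostly loses thickness. About 200 sites with finer sampling at the peak should resolve the topography, and three adults per species is reasonable for a descriptive survey.

I'm less comfortable about whether every cell will be visible. Forceps can leave a clear film of vitreous on fixed fish retina, and once dried it can keep stain from the ganglion cell layer. You're also timing the stain at the dorsal margin, where the tissue is likely to be thin and the cells sparse. That margin could look crisp while a thicker or vitreous-covered region remains pale, and the crowded, possibly stacked cells at the peak are the easiest to miss.

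Would your acceptance rule catch that? No, because the coefficient of error measures sampling precision. A mount with a poorly stained patch can pass 0.1 comfortably, and halving the grid spacing just counts the same patch more precisely. You could get a false trough, a displaced peak or low acuity, and a shared preparation fault could repeat across fish. I can't say this will happen, but I'm confident the plan has no step that would reliably detect it.

So I'd run it with a change to the staining and acceptance. Take one retina through first, clearing residual vitreous carefully and judging the stain in the central and temporal retina as well as the margin, before committing the other eyes. Then admit each mount to the maps only after confirming that cells are distinct through the full depth of the layer across the retina, restaining or excluding pale mounts whatever their coefficient of error.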